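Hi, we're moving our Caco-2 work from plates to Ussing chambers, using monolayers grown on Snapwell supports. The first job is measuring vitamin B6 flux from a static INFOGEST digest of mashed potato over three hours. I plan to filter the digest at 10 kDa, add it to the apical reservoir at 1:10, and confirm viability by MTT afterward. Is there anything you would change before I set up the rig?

Use a 3 kDa filter. In chambers, as in plates, 10 kDa filtrate can leave cells viable but leaky, overstating flux. Centrifuge the digest, ultrafilter, check B6 recovery, and start at 1:10. Reserve 1:5 for foods you have tested.

Results vary across labs, so pilot this in your chamber buffer. Record resistance immediately before and after three hours, alongside buffer-only chambers. Divide the digest's after/before ratio by the control's. Proceed if that reaches 0.80 and viability reaches 80% of control. If either falls short, dilute more and retest.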